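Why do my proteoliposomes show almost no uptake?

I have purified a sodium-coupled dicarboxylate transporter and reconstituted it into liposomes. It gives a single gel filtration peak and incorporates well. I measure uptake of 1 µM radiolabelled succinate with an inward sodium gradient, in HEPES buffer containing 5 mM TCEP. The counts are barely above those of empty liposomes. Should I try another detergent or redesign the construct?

Best answer: Try the same preparation without TCEP first. At 5 mM, it can push uptake by a healthy dicarboxylate transporter down to background.

TCEP looks too big for a succinate site, but it has three carboxylates on flexible arms. Two may be enough to bind while the rest points into solvent. You have 5,000 times more TCEP than substrate, so even weak binding could matter, and a new construct would face the same problem.

Compare initial rates with no reductant, 0.5 mM TCEP, 5 mM TCEP and 5 mM β-mercaptoethanol, each with its own empty liposome blank. Match sodium and potassium, and check the final pH, because TCEP hydrochloride is acidic. If only the high TCEP condition fails, your protein is active and reducing conditions are not to blame. See whether extra succinate restores uptake before you call the effect competitive.

From then on, omit the reductant if you can, or use β-mercaptoethanol or at most 0.5 mM TCEP. That limit rests on one transporter, so confirm that it leaves your own rate unchanged.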